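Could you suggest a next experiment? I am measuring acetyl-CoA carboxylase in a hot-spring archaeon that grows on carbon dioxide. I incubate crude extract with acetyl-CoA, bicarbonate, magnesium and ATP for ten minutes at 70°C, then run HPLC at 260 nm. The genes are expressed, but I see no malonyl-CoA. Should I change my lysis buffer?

Look for free malonate first. Hot extract can hydrolyze malonyl-CoA faster than it accumulates, and your detector misses the released acid.

Repeat with [¹³C]bicarbonate, stopping portions at 0, 5 and 10 minutes. Avoid hot acid, which decarboxylates malonate. Dry under nitrogen, heat in 1:1 MTBSTFA and anhydrous acetonitrile at 70°C for 30 minutes, and run GC-MS. Follow m/z 275 and 276, using unlabeled malonate to establish retention time and subtract natural isotopes. Label that rises with time and requires ATP and acetyl-CoA is qualitative evidence that your enzyme works.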